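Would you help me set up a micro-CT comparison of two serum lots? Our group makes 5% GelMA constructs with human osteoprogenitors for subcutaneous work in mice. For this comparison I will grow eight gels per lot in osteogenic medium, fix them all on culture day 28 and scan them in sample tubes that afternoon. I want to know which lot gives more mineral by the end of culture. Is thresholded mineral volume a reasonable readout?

Yes, thresholded mineral volume answers your question directly.

The trouble with these constructs arises after implantation. Under the skin of a living mouse, GelMA mineralized in culture loses its CT signal within weeks and forms no bone unless BMP-2 is added. Your gels go from the culture plate to fixative to the scanner on the same day. They spend no time in a host, and you are asking only what they have deposited by day 28. It makes no difference to this measurement whether implants fade from a shortage of growth factors or from clearance of their mineral.

Scan all sixteen gels with the same voltage, voxel size and reconstruction settings. Outline each gel, apply a single mineral threshold and calculate the volume above it. Treat each gel as one observation, and report the difference between the lot means with its confidence interval.

Run the cultures as you have planned, without BMP-2, and compare the two serum lots on their day 28 mineral volumes.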